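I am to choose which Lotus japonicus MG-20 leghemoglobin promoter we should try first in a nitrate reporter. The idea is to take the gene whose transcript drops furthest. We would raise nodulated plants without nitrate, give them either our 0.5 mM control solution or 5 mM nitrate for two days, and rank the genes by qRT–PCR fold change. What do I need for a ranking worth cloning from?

Each fold change comes from dividing treated expression by control expression, so it omits any drop the control has already undergone. In these nodules, two days at 0.5 mM can cut leghemoglobin transcripts by around a third to two-thirds, and the loss differs among genes. A very sensitive gene could rank last because much of its fall is hidden.

I need plants kept at 0 mM and harvested alongside the others. For every gene, I will divide both the 0.5 and 5 mM values by that baseline, then choose the promoter.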